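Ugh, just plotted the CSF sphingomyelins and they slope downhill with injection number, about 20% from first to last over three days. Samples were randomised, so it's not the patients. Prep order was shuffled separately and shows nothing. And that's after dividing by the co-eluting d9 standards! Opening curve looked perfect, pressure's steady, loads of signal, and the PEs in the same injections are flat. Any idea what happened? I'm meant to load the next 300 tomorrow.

My best bet is that the calibration slope drifted. Even a co-eluting deuterated standard doesn't guarantee a steady ratio over days, and sphingolipids seem particularly prone, for unclear reasons. A perfect opening curve can't show this. Rerun the calibrators and a pooled QC today. If the slope is also down about 20% and the new curve restores the QC, calibrate more often.

Also plot the raw analyte and d9 areas separately against injection number. Rising d9 areas, with the worst drift in the biggest species, suggest detector saturation, as the m/z 184 fragment is very intense. Inject a late QC neat and diluted fivefold. If dilution restores the ratio, inject less, or detune the collision energy for both the sphingomyelins and their standards to preserve PE sensitivity. Then recalibrate.

If the d9 areas rise but small and large species drift equally, suspect background building up in the standard channel, perhaps from retained phosphatidylcholines. Look for it in a CSF extract without internal standard, before cleaning anything. The fix is a strong isopropanol flush and a longer wash in each gradient.

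If the d9 areas hold while the analytes fall, especially the longest chains, they may be coming out of solution in the autosampler. This only fits where the standard has a different chain length, as often happens in HILIC. Warm, vortex and reinject a late vial. If it recovers, use a stronger reconstitution solvent that your chromatography tolerates.

Tomorrow, load only a day's worth, tightly sealed, with a pooled QC every eight to ten injections, a full curve per plate and a closing curve. Condition with about ten QC injections first. Quantify each sample and QC against the acceptable curve nearest in time, since pooling curves leaves the trend in, and check that the QCs come out flat. If today's tests don't settle it, hold the unextracted CSF and run QCs overnight.

The finished batch may be recoverable using nearest curves, if you ran later ones, or a per-species drift correction, checked against QCs left out of the fit. Otherwise, reinject beside fresh curves. Saturated peaks need diluting and reinjecting.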